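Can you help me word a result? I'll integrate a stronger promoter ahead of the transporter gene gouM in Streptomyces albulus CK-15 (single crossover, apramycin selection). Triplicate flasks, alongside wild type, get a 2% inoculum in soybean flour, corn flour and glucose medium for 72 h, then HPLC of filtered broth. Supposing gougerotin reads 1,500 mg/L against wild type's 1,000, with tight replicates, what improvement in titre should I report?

Let's walk from flask to detector and see what could create an extra 500 mg/L. Apramycin is used for selection, and any carried in with a 2% inoculum is diluted fiftyfold. It also absorbs little UV, so it is an implausible source of extra gougerotin peak. The flours and filter could retain some product, but gougerotin is very water-soluble and both strains get the same treatment. Evaporation would have to remove an extra third of the volume from only the engineered flasks, which we would notice.

We might also wonder whether integration changes growth, since 50% more mycelium could give this result with no change per cell. That seems large for this modification, and in any case titre means product per litre. More biomass would alter the explanation while leaving the improvement intact.

So we report a 50% increase, or 1.5-fold: "The strain with a stronger promoter upstream of gouM reached a gougerotin titre of 1,500 mg/L after 72 h in shake flasks, 50% above wild-type CK-15 (1,000 mg/L; n = 3)." We add the standard deviations, and would need biomass and intracellular measurements only to claim more efficient export.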